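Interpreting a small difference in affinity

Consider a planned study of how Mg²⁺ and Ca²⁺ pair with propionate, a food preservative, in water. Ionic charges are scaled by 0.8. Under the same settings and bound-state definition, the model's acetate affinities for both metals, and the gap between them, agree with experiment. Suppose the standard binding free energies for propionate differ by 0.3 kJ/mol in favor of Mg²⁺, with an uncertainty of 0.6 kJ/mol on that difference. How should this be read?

A calculated preference is misleading when the model makes unequal errors for the two ions. In some models of aqueous acetate, a common factor of 0.8 binds Ca²⁺ too weakly while handling Mg²⁺ acceptably, producing a spurious magnesium advantage of about 3 kJ/mol. Such models need each ion calibrated separately.

The present model already reproduces both acetate affinities and their difference under the settings in use. Propionate also binds through a single carboxylate, so the common factor should stay, and the result can be read in the ordinary way.

First confirm that each trajectory contains repeated binding and release, and that independent blocks give consistent estimates. Then compare the difference with its uncertainty. Here the interval runs from 0.3 kJ/mol in favor of calcium to 0.9 kJ/mol in favor of magnesium, and so includes zero. The central value corresponds to a ratio of association constants of exp(0.3/RT), or about 1.1 near room temperature.

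Conclude that propionate binds the two ions with similar strength, with no preference resolved at this precision.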